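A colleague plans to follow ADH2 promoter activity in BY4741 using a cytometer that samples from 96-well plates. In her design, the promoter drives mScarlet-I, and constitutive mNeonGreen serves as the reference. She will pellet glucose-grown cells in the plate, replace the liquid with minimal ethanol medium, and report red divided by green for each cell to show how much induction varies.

Each value will come from two proteins that fare differently after this medium change. mScarlet-I holds up, while even constitutive mNeonGreen dims unevenly. With green in the denominator, the dimmest cells will masquerade as the most strongly induced. She should drop that reference and normalise by size, which tracks constitutive expression. This is a working practice, though its accuracy has not been benchmarked against two colours. I recommend that she revalidate the red reporter with a known stimulus, confirm that constitutive red still follows size after the shift, and report each single cell's red height divided by forward-scatter height.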